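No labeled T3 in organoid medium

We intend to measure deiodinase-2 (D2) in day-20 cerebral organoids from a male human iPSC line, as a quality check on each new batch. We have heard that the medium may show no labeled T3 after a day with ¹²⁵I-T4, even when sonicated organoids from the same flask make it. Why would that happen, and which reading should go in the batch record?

A T3 peak in medium requires T4 to enter cells and be converted, and the product to survive and leave. A sonicate removes the transport steps and puts the enzyme in a different solution, so the readings measure different things.

The mismatch does occur at this age, but its cause is unsettled. Neural precursors may hold on to T3. Deiodinase-3 (D3) may degrade it. Intact cells may also just produce very little.

To investigate, divide one batch between intact and sonicate incubations with identical concentrations of T4 and unlabeled T3. Chromatograph the medium, an extract of the washed intact tissue, and the sonicate. Labeled T3 in the tissue but absent from medium favors retention. Labeled T2 or reverse T3 implicates D3. Conversion confined to the sonicate establishes only capacity.

That work is needed only for a claim about living cells, since sonicates reveal the enzyme under all three explanations. For the batch record, assay sonicates at a fixed age and T4 concentration, subtract tissue-free blanks, and enter the result as D2 capacity.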